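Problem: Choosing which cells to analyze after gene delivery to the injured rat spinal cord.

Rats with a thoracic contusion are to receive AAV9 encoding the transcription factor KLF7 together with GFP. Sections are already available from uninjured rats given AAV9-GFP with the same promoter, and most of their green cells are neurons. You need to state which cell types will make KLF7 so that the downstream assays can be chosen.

Fluorescent cell counts reflect the cargo and the tissue's condition as well as capsid and promoter. Injury can change vector access, and a transcription factor can change expression or survival, so your existing sections may mislead.

Remedy: Give contused rats the actual KLF7 vector at the intended dose, route and time, alongside contused and uninjured GFP-only controls. Around days 3 and 7 and at the endpoint, co-stain for GFP, KLF7 and cell-type markers. Choose assays from the KLF7 group's counts. Evidence for cargo effects comes from few constructs, and these controls will show whether yours has one.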